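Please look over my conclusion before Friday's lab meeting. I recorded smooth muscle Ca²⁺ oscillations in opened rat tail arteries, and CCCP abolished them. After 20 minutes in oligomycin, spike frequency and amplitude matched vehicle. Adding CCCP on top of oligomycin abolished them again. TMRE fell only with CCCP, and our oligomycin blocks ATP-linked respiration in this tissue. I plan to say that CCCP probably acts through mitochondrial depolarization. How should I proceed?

The standard approach uses oligomycin to test for ATP dependence, which can mislead when it suppresses oscillations by raising reactive oxygen species. That effect varies among labs and calls for antioxidant and oxidant checks whenever oligomycin inhibits.

Your oligomycin left the spikes intact, so there is no such inhibition to explain. Lost ATP synthesis is unlikely, and the combined treatment argues against CCCP draining ATP through a reversed synthase. Go ahead as planned. Plot 1 − after/before for each animal, show the TMRE data, and present depolarization as the probable cause.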